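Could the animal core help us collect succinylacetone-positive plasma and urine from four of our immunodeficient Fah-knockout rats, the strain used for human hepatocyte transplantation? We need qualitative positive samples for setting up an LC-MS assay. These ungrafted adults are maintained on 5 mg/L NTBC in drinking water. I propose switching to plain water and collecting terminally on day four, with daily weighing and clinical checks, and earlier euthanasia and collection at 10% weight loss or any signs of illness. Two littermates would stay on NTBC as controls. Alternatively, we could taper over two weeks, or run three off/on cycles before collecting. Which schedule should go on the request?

NTBC blocks tyrosine breakdown upstream of the missing enzyme, so the drug that protects these rats also suppresses the analyte you want. Could it linger long enough to spoil a day-four collection? It binds its target tightly, and inhibition will fade gradually after the bottle is changed. However, 5 mg/L is a modest maintenance dose, and even partial recovery of the pathway sends dietary tyrosine into a complete Fah block. LC-MS should detect the resulting succinylacetone well before overt liver failure, and you need no particular concentration.

Could anything else remove the metabolite's precursors? Transplanted hepatocytes would supply Fah, but these animals are ungrafted. Their immunodeficiency does not interrupt the pathway, and plain water from their usual sterile supply introduces no new exposure.

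What does withdrawal do besides generate the marker? It injures the liver and renal tubules, which can cause dehydration and change urine concentration. That would matter for reference values, but hardly for qualitative positives. It matters for welfare too, and daily examination with euthanasia at 10% weight loss or any illness addresses that over so short a period. An animal collected early because of withdrawal toxicity would very likely be positive already.

Terminal sampling provides ample plasma without repeated bleeding. One rat may void under anesthesia, but the assay needs little urine and there are four donors. The littermates may show traces of succinylacetone on NTBC, which would not undermine their role as treated comparators.

Would either longer schedule buy anything? A taper prolongs partial suppression and makes the onset of injury less predictable. Cycling is useful for keeping animals alive while grafted cells gain a selective advantage. Here it would inflict repeated injury, with each return to NTBC suppressing the marker again.

Put the direct switch to plain water on the request, with terminal collection on day four and the monitoring, early endpoints and controls exactly as proposed.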